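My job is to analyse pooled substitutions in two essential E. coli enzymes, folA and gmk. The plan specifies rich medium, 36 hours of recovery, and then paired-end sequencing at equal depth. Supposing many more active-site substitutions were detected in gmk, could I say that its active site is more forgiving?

I'd be inferring that something works from finding it there, which overcounts whenever working takes more than presence. Some mutant mouse livers stain for the enzyme that activates carbon tetrachloride yet show no injury from a dose, possibly because activation is too weak.

My reads, like that stain, wouldn't establish enough activity. Crippled variants can persist past recovery and fade at gene-specific rates, so I might mistake slow disappearance for a forgiving active site.

I couldn't make the claim from that sample. I'll ask for about 15 further generations, with sequencing at 5, 10 and 15, and compare the genes at one point where dropout has flattened in both, extending if it hasn't. Changes at known catalytic residues should be depleted by then, and I'll rebuild surprising survivors individually before calling them functional.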